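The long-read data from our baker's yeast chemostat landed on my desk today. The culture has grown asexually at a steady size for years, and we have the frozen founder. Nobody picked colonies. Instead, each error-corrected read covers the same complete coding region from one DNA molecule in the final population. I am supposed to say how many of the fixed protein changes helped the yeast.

A rushed count could credit harmful passengers as improvements. These cells never recombine, so sweeps drag mildly deleterious mutations upward, and the usual 15–75% filter removes the variants that expose them.

Each read is one haplotype, so I can tally non-synonymous and synonymous variants, pA(i) and pS(i), carried by i reads. I'll split derived frequencies at 15% and 75%, excluding fixations. Each bin gets R = ΣpA/(ΣpS + 1), plus WA and WS, the averages of i × pA(i) and i × pS(i), zeros included. Then I'll bootstrap whole reads for these contrasts:

- D1 = R(low) − R(mid).
- D2 = WA(mid) − WA(high).
- D3 = 2WA(high) − WA(mid) − WS(high) × R(all).

Clearly positive D1 with sweeps suggests hitchhiking, so I'd keep everything unfixed from 15% up. Near-zero D1, negative D2 and positive D3 indicate competing beneficial clones, favouring 15–75%. Strongly negative D2 without positive D3 indicates background selection regardless of D1, and both windows could badly undercount.

I'll report non-synonymous fixations minus R(window) × synonymous fixations both ways, since these rules rest on limited simulations.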